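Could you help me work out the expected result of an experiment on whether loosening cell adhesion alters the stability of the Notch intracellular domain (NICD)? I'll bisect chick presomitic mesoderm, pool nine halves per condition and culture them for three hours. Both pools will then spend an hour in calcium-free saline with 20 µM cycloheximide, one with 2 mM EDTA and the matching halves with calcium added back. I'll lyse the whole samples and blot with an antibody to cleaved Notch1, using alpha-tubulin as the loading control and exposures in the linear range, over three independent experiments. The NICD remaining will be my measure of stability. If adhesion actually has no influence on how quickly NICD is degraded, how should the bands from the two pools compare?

The EDTA pool will probably give the stronger NICD band relative to tubulin, even with identical degradation rates.

Your measurement assumes that NICD production stops during the chase. Cycloheximide stops new receptor being made, but existing Notch1 can still be cleaved. That might matter little if cleavage were equal in both pools, but calcium holds Notch's negative regulatory region closed. Chelation opens it, allowing ADAM and gamma-secretase cleavage without ligand. EDTA can therefore release a burst of NICD within minutes, and your antibody will detect it. Some should remain after an hour, probably outweighing any loss of contact-dependent signalling. The calcium-restored halves get no such burst, so the difference would falsely suggest that loosening adhesion stabilises NICD.

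Add a gamma-secretase inhibitor such as LY411575 to both pools shortly before the switch, and keep it present throughout. Collect samples at time zero and at roughly 15, 30 and 60 minutes, then compare decay slopes. With cleavage fully blocked and no adhesion effect, the bands should fade at the same rate.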